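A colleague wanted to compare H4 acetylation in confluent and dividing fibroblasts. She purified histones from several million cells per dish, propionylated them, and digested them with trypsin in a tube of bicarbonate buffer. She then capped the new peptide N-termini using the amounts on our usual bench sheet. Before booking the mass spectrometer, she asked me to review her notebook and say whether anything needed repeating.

A hasty review would order a needless repeat with stronger reagent. The usual phenyl isocyanate recipe under-labels peptides extracted from gels, which call for 3 µl of fresh 5% stock per 10 µl and 90 minutes at 37 °C. Her purified histones were digested in solution, where there is no evidence that this increase is needed. The bench sheet's 3 µl of fresh 1% stock for 60 minutes was therefore appropriate. She should acidify, desalt, and run the samples as planned.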